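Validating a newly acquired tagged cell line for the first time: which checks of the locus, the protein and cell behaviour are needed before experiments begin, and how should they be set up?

Confirm that the edit is correct, the fusion is intact and the cells behave like the parental line, which you should run alongside throughout.

1. Quarantine the cells, test for mycoplasma, confirm identity (STR profiling for human lines) and freeze early stocks.
2. Amplify and sequence both junctions and the insert, using genomic primers outside the homology arms. Use a spanning PCR to assess zygosity, and sequence any untagged allele for indels.
3. Measure tag copy number by digital PCR or qPCR, and test for donor backbone. This catches extra integrations and deletions masquerading as homozygosity.
4. Blot with antibodies against both tag and protein. Expect the predicted shift, near-parental abundance and little free tag. Choose an epitope away from the insertion, because a tag can abolish binding to a short terminal sequence, even by a polyclonal on a denaturing blot. Confirm that an antibody detects the fusion itself before reading a missing band as poor expression or depletion.
5. Compare localisation with parental immunostaining, and check uniformity by imaging or flow cytometry. Target knockdown should reduce the tag signal.
6. Compare morphology, doubling time and one assay of the protein's function in three independent experiments. For stem cells, add karyotype and pluripotency checks.

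Start with the PCR and blot, which reveal most problems within days. Sort or reclone a mixed population. If function is impaired, try another clone, then tagging the other terminus. Ask the supplier for the donor map and a second clone now, as both make troubleshooting much easier.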